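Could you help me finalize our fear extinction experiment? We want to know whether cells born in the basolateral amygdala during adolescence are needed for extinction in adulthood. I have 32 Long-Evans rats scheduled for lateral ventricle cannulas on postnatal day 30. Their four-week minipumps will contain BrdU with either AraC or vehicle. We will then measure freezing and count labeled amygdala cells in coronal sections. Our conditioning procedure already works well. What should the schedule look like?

Your counts will arise when progenitors take up BrdU while copying their DNA, and they will fall when enough AraC reaches those progenitors to stop them. From the lateral ventricle, both drugs act mostly on tissue near the ventricular walls. Your target is well to the side, so you could end up with nearly blank control sections and normal extinction without ever having touched the cells of interest.

I would postpone the main surgeries and work in this order.

1. Unless you know that these cells are born beside a ventricle, plan as though the infusion misses them. Support for this is qualitative and concerns lateral regions such as the medial amygdala, so your nucleus needs its own test.
2. Take BrdU out of the pumps. Inject both groups intraperitoneally every day of the four weeks. Usual practice is 50–200 mg/kg, although no dose is established for your purpose. Weigh these growing animals often and settle on the lowest dose that labels reliably without stunting them. You will catch only a share of divisions, so use the counts comparatively.
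3. Run a small AraC-versus-vehicle cohort at the same age with those injections. Do not skip this, because changing the BrdU route does nothing to extend the reach of AraC.
4. Count the basolateral amygdala and the anteroventral periventricular nucleus on coded slides. The latter tells you whether the infusion worked at all. In each, knockdown is 1 − (mean AraC count ÷ mean vehicle count).
5. If both show knockdown, start the extinction experiment. If neither does, inspect the pumps, placement and dose. If only the periventricular nucleus does, validate direct amygdala infusion or reconsider the target.

Normal extinction will bear on your hypothesis only if amygdala counts demonstrably fell. If extinction is impaired, remember that ventricular AraC also affects several periventricular regions.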